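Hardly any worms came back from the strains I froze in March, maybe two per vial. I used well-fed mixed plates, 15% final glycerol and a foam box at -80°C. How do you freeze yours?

Your glycerol and foam box are fine, and the likeliest problem is the well-fed plates. Freshly starved L1s and L2s survive freezing best, while adults, eggs and fed larvae mostly die.

I'd freeze them this way:

- Grow two or three 6 cm plates per strain until the food has just run out, then harvest within about a day. You want clean plates covered in tiny larvae, with few dauers.
- Wash the worms off in about 3 mL of S buffer or M9.
- Add an equal volume of sterile 30% glycerol in S buffer and mix well.
- Put 1 mL into each cryovial, mixing between vials because the worms settle quickly.
- Place the closed foam box at -80°C at least overnight. Start with the box at room temperature, so that the vials cool at roughly 1°C per minute.
- Move the vials to their permanent rack without letting them warm, and keep a backup in liquid nitrogen or a second freezer.

Test one vial after a week, and keep the strain growing until it passes. Thaw it in your hand until just melted, pour it around the lawn on a seeded plate, and look again after two days. You should see dozens to hundreds of survivors.

Freeze N2 alongside your next batch. If it also recovers poorly, remake the glycerol solution and check for freezer warming, since vials near the door suffer most. If only certain mutants struggle, freeze more worms per vial or try a trehalose and DMSO freezing solution. For strains you thaw often, soft agar freezing medium lets you scoop out a little and keep the rest frozen.

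Your March stocks are probably rescuable, since one fertile hermaphrodite is enough. Move the survivors to fresh plates, confirm the genotype and refreeze their starved descendants now. For extrachromosomal arrays, pick marker-positive animals first, and thaw extra vials if none of the survivors carries the array.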